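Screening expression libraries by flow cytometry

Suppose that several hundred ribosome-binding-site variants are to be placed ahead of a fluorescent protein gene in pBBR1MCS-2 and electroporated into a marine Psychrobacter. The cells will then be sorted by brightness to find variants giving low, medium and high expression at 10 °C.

Such fluorescence distributions come from cells that took up a plasmid and passed it on. A broad host range does not guarantee this: anecdotally, pBBR1MCS-2 fails to establish in certain Psychrobacter strains. Experience varies among laboratories, and strain D2 carries it successfully.

Before building the library, electroporate the intended host with empty vector, including a no-DNA control. If a shuttle bearing a native Psychrobacter replicon is available, test it simultaneously. Verify the colonies' identity and recover the plasmid from them. Retain pBBR1MCS-2 if it establishes. If it does not, try the shuttle under continuous antibiotic selection.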